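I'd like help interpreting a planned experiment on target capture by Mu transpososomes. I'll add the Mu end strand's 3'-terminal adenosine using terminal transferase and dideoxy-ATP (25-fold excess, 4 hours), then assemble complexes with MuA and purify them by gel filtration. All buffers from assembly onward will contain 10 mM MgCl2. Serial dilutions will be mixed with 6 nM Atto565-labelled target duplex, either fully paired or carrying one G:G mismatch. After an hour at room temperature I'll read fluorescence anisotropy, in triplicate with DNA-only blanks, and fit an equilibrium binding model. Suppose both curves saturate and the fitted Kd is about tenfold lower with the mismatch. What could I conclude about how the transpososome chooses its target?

Magnesium supports strand transfer, so could the signal reflect covalent product? Joining requires the Mu end's 3'-hydroxyl, which dideoxyadenosine removes. Your long, excess-nucleotide reaction should leave few unextended strands, and those lack the correctly positioned end. Target nicking by water should be too slow to dominate within an hour, so reversible binding is the sensible reading.

You could conclude that the transpososome prefers mismatched DNA at capture, before any chemistry, by roughly 1.4 kcal/mol. Because the complex sharply bends its target, this fits selection for easily deformed DNA: a mismatch lowers the cost of bending. Anisotropy establishes the binding preference, while flexibility remains the likely explanation for it.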